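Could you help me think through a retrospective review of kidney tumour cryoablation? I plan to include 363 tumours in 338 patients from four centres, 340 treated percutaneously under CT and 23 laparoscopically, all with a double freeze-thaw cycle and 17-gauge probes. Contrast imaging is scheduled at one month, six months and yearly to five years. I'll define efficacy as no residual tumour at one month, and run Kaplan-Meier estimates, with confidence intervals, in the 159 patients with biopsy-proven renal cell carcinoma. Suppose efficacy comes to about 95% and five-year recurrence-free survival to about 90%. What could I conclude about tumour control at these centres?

Let's put the two denominators on the board. Early efficacy describes 363 tumours, so 95% means about 18 with residual disease and a rough confidence interval of 92–97%. The five-year estimate describes 159 patients with proven carcinoma. Benign masses could flatter an ablation series, but our restriction removes that problem from the cancer outcome, and they are unlikely to alter technical efficacy much.

Next we should ask who is still being imaged at five years. Kaplan-Meier handles staggered follow-up provided those censored have a similar recurrence risk to those remaining. If a fifth were lost early and had twice the risk, our 90% would really be roughly 88%. It would take heavy, strongly selective loss to overturn the result, and scheduled imaging gives us no particular reason to expect that. Showing numbers at risk will let readers judge the tail.

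We also need to say what counts as an event. If the roughly 5% with residual tumour are excluded or successfully retreated without being counted, control after a single procedure would be nearer 85%. That affects the label we put on the number, so we should state how residual disease, repeat ablation and deaths are handled.

With those definitions given, we can conclude that cryoablation at these centres achieved high early efficacy and good five-year control in the patients selected for it, with about nine in ten of those with proven carcinoma estimated to remain recurrence-free. The interval might be roughly 83–95%, or wider if few reach five years. The finding mainly describes CT-guided percutaneous treatment, and it does not establish equivalence to partial nephrectomy or between the two approaches.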